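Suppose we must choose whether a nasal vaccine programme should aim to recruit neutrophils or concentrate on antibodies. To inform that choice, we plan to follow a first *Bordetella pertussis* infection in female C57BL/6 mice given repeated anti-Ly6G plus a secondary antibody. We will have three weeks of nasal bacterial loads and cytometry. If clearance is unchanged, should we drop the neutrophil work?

You could be abandoning cells that never left. Here, nasal Siglec-F− neutrophils fall less consistently than Siglec-F+ ones, for reasons still unclear, and a total hides the difference. Labs get differing results, so check your own animals. Stain Siglec-F on the surface and Ly6G intracellularly, since treatment masks surface Ly6G. At each harvest, calculate each subset's depletion as 100 × (1 − mean treated count / mean same-day infected control count). Unless both confidence intervals clear thresholds you set beforehand, keep neutrophils in the programme.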